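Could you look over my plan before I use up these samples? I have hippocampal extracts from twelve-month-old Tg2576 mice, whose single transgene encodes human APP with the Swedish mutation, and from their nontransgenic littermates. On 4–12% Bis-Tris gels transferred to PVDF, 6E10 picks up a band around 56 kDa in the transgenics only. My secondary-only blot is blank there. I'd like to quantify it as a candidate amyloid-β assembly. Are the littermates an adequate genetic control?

A band missing from wild-type could depend on any transgene the experimental animal carries. That matters in mice with both human APP and human tau, because tau-only brain can give a 6E10 band near 55 kDa, possibly through cross-reaction, although the evidence is limited. Your Tg2576 mice carry APP alone. With no human tau present, you do not need a tau-only line, and your littermates are the right control.

Go ahead with the usual plan.

1. Load equal protein from both genotypes, with synthetic amyloid-β as a positive control.
2. Keep the secondary-only duplicate, since mouse IgG heavy chain runs near 50 kDa.
3. Probe with an APP C-terminal antibody and test whether Aβ40 or Aβ42 end-specific antibodies recover the band. APP fragments also bind 6E10, including C99 near 12 kDa if you score smaller bands.
4. Measure unsaturated signals, normalize to total protein and treat each mouse as one replicate.

You can already describe the band as dependent on the APP transgene. Call it an amyloid-β assembly if the antibody checks support that.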